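# Benchmarking small variants in plants that differ from their reference

## What goes wrong with accurate long reads?

In maize mapped to a different line, single-nucleotide variant (SNV) precision can fall below half, even inside confident regions, and extra depth can hurt. Reads from sequence with no one-to-one counterpart in the reference map into those regions and create false calls. Masks restrict where calls are scored, not where reads originate. False SNVs cluster near large presence/absence variants, and some supporting reads have mapping quality 60.

The problem is smaller in tetraploid potato, which is genotyped more accurately than diploid maize. Ordinary minimap2 mapping and masking serve well for SNVs in diploid human and woodland strawberry, though strawberry has occasional false clusters.

## Does a repeat-aware aligner help?

Winnowmap2 performs comparably to minimap2 in diploid humans but gives lower small-variant F1 across strawberry, potato and maize as a group. It may confidently misplace reads onto related repeats. Alternatively, truth sets built with minimap2 could favor minimap2, raising its score without improving true accuracy. Neither explanation has been shown. The ranking is not established for other accessions, nanopore reads or structural variants.

## How should I set up the benchmark?

1. Build truth from the sample assembly with dipcall, using minimap2's asm5 preset, or asm20 for potato-like divergence. Keep one-to-one regions, and validate diploid variants against read k-mers with Merfin. This is one workable approach.
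2. Map reads with minimap2 using pbmm2 parameters.
3. Call with GATK HaplotypeCaller at the true ploidy. Workable filters remove calls with quality by depth below 2, or below 5 for single-base indels.
4. Score SNVs and indels separately with RTG vcfeval. Report precision P and recall R alongside F1 = 2PR/(P+R).

## How do I tell whether mismapping is my problem?

To prepare, simulate HiFi reads from the sample assembly at about 10-fold and 30-fold coverage. PBSim3 with 12 kb mean templates and ten passes, followed by ccs, works. Make a filtered set of reads with over half their bases originating in one-to-one regions. Expect its recall to stay below the usual diploid level.

Map filtered and unfiltered reads genome-wide with both aligners, then score one chromosome. If filtering restores precision, try stricter masks or a closer reference, both untested remedies, and benchmark again. Otherwise, examine the truth set, dosage errors and indel artifacts. If the aligner gap survives filtering, check settings and truth-set bias before choosing.

If you cannot run this check, use minimap2 and treat clustered SNVs near large presence/absence variants as suspect, whatever their mapping quality.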